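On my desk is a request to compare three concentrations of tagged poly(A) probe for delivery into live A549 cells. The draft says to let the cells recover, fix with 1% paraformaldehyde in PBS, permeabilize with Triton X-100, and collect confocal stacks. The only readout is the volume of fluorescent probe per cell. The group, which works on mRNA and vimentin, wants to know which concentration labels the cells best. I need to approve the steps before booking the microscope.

The paraformaldehyde makes me pause, since it matters when live-delivered poly(A) probes are used for proximity ligation with vimentin. In that assay, 1% paraformaldehyde followed by Triton gives fewer puncta than methanol followed by acetone, and normal-looking staining gives no warning.

But this job measures probe volume alone. There is no ligation step and no count of RNA–filament contacts. In A549 cells, probe volume is similar after either preparation, so changing fixative would gain me nothing for the quantity requested.

What I need is consistency across the three concentrations. I will keep the recovery time the same, fix for 10 minutes in 1% paraformaldehyde, and permeabilize for 5 minutes in 0.2% Triton. Stacks will cover whole cells, with one set of acquisition settings and one segmentation threshold. A coverslip without probe will show me the background, and I will check that the brightest samples do not saturate the detector.

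The draft suits the question. I am approving paraformaldehyde and Triton and booking the microscope.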